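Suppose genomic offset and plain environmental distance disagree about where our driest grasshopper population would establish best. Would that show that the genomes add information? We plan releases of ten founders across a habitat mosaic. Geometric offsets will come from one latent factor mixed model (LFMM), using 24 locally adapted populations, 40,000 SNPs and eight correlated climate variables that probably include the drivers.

Best answer: Consider how many overlapping explanations you are fitting to how few observations. When predictors rise and fall together, small accidents of sampling decide which gets the credit, and predictions inherit those accidents.

With eight climate variables and 24 populations, that noise probably exaggerates the mismatch at some sites. In patchy landscapes, a joint fit can predict establishment worse than environmental distance does. Disagreement therefore wouldn't show added information, and trusting it could cost you good sites.

Fit one LFMM per standardized variable instead. Bind the coefficients into a matrix B, with L SNP rows and eight columns, and compute dᵀBᵀBd/L, where d holds the source-to-site differences. Lower is better. Double-counting seems to cost less than the noise does, though only simulations support this. Then redo your comparison, omitting each population in turn, and report remaining disagreements as uncertainty.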